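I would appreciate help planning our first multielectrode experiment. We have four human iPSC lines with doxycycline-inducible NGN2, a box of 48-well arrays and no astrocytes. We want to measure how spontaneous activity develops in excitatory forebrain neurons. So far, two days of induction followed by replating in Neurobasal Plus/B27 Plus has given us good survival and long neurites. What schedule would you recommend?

Healthy neurites and spikes follow from NGN2 making neurons, while regional identity depends on the cues around induction. Your current routine omits forebrain patterning, and immediate Plus would push even patterned cells posteriorly. Counting replating as day zero, I suggest this plan.

1. On day −8, begin 500 nM LDN193189 with PD0325901 and IWP2 at 1 µM each. Use E6 initially and N2B27 from day −7.
2. On day −2, confirm PAX6 and FOXG1 with little SOX10, wash, and start 2 µg/mL doxycycline.
3. On day 0, spot 30,000 cells with dilute Matrigel onto PEI-coated electrodes. **Use standard Neurobasal with retinoid-free B27 all this week.** Include maturation additives, doxycycline, 10 µM Y-27632 and 500 nM RO4929097, refreshing 70% on day 2.
4. On day 5, give one hour of 1 µg/mL mitomycin C, then exchange completely into retinoid-free medium with 100 nM RO4929097.
5. **Start Plus on day 7**, renewing half every four to five days.

Experience covers few lines, so check all yours on day 14 for high FOXG1 and TBR1 and low HOXA1. Expect firing around day 17, and record for seven weeks.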